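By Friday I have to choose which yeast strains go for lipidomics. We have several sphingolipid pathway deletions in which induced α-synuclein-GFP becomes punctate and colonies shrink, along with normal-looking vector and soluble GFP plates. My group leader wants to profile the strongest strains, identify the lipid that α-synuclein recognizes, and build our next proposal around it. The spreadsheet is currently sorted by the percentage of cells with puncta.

If I take the top rows, we may spend the budget on the strains that are worst at handling membrane proteins in general. With sphingolipid synthesis disrupted, even innocuous GFP carrying a plasma membrane anchor can form puncta in most cells and become toxic. Our controls put almost no load on trafficking, so their health doesn't exclude this. I need to rank against an inert protein going to the same membrane, even if the shipment waits.

1. I'll put the last nine residues of Ras2 or Ste18 at GFP's extreme C terminus, where they can be lipidated. Ideally I'll make both, because delivery may differ.
2. My core set will be α-synuclein, anchored GFP, soluble GFP and A30P, with identical vectors and promoters.
3. In untreated wild type, I'll check that anchored GFP sits at the plasma membrane, does no harm and is about as abundant as α-synuclein.
4. Every construct will go into every deletion. If I confirm with inhibitors, I'll start below 1 µM myriocin or 5 µM fumonisin B1 and keep to doses where soluble GFP cells grow well.
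5. I'll image about six hours after induction and measure growth at about three days. These get separate columns, since plentiful puncta can accompany little toxicity.
6. For each construct, I'll divide growth in the deletion by growth in wild type. Strains where α-synuclein's ratio falls reproducibly below anchored GFP's will get priority.

Where the two respond alike, I'll record a general defect and won't cite the puncta as lipid recognition. Even an excess is only a lead, since a lipid anchor differs from an amphipathic helix. The basis for this is yeast imaging and qualitative spotting, so the proposal can't assume that neurons agree.

If Friday is immovable, I'll mark the list provisional and state that any abundant membrane-targeted protein might have produced it.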